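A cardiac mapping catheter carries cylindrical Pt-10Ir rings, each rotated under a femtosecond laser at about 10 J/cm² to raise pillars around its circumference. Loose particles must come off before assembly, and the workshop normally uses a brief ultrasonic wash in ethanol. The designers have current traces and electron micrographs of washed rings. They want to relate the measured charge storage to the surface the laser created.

Clean the rings with a CO₂-snow jet, using the mildest spray that clears nanoparticles. To see why, start from charge storage capacity, ∫|I|dt per cycle divided by geometric area. Current scales roughly with accessible surface, so losing texture shrinks the numerator while the denominator stays fixed. Capacitance falls likewise. The measurement therefore reflects surface created minus surface removed.

One minute of sonication can subtract 5–10 µm fragments yet leave pillars looking whole. Snow subtracts pieces up to 2–4 µm with similar stability, generally leaving more performance. Evidence for these sizes is thin, so compare identical locations before and after cleaning.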